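Seeing normal colonies, a hasty reader would assume that the fluorescent marker Lifeact does nothing to the fungus Aspergillus nidulans. Yet even moderate expression stabilizes the actin cables that it labels, so they grow several times too slowly and become too long.

Likewise, a degenerating mouse retina gives a beautifully sharp electrical rhythm under urethane anaesthesia. The sharpness is misleading, because urethane, by an unknown route, slows the rhythm and narrows its frequency range. In both cases, something introduced to permit observation changes every specimen observed.

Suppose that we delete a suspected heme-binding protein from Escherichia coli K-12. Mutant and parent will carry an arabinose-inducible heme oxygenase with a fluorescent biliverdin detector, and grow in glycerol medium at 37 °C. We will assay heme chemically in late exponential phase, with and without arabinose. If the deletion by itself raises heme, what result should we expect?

Again, no specimen escapes the observer's intervention.

| Case | Intervention | Target | False comfort |
|---|---|---|---|
| Fungus | Lifeact | Actin turnover | Healthy colonies |
| Retina | Urethane | Rhythm | A clean peak |
| Bacterium | Heme-consuming sensor | Heme pool | Agreement without inducer |

We cannot safely expect an increase. In Pseudomonas aeruginosa, a mutant with extra heme can show a deficit when both strains carry this kind of sensor, even uninduced. Promoter leakage is a plausible cause. Whether E. coli behaves similarly needs testing, but if so, we could get the protein's role backwards.

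The remedies differ. Turning Lifeact down helps the fungus, whereas withholding arabinose does not provide a sensor-free control. Grow both genotypes three ways: induced, uninduced and with empty vector. Match medium, heme supply and harvest, then measure heme per unit biomass in each. A blot for tagged oxygenase in uninduced cells tests for leakage. Calculate mutant over parent for each condition, and rely on the empty-vector ratio, which should exceed one if the deletion really raises heme.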